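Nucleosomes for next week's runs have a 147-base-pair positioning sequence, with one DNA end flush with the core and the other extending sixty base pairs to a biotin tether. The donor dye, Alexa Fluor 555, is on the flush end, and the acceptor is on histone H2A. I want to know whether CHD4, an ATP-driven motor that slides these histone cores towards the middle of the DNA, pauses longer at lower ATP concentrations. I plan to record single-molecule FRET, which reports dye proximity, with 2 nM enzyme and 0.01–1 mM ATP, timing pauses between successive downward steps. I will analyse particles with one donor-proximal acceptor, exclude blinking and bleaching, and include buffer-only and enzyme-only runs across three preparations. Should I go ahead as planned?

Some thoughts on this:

A pause here is a stretch of steady donor and acceptor brightness between two drops in their FRET ratio, so I need those drops to mean sliding. The core should move onto the sixty-base-pair extension, pushing the flush end outward and carrying the donor away from H2A. That predicts falling FRET, as intended. Two copies of H2A could muddle the levels, but selecting a single proximal acceptor gives a high starting value and room to see successive steps.

The least certain assumption is that nothing else produces a similar staircase. Alexa Fluor 555 can brighten when a protein sits beside it, and CHD4 binding could also lift the DNA end. Either effect of binding alone should appear in the enzyme-only runs. ATP-driven distortions could escape that control, but they would tend to reverse, whereas sliding accumulates. Acceptor blinking and bleaching, the other obvious sources of drops, are already excluded.

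Next I wonder whether a pause at 2 nM enzyme might include waiting for another CHD4 molecule. It might, but enzyme concentration is fixed across the series, and timing between steps omits the initial wait for binding. Any roughly constant extra delay would lengthen all pauses without erasing the trend. The question is also simply whether pauses lengthen, which does not require assigning each to one chemical event.

Finally, could the observation window hide the effect? The wait for ATP scales roughly as one plus the half-saturating concentration divided by the ATP concentration. For illustration, half-saturation at 0.1 mM gives a tenfold change over this range, and even 0.01 mM gives nearly twofold. Missing very brief pauses and losing very long ones to bleaching would compress that difference, but would be unlikely to abolish it or create a false one.

The geometry, controls and three preparations suit the question, and I am fairly confident that the comparison will be interpretable. Next week's runs should proceed as planned.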